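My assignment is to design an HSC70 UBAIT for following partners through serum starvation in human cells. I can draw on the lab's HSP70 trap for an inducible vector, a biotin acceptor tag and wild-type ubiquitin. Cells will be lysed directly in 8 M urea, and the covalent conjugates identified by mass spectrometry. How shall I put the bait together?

Chaperones are notorious for picking up proteins after lysis, but the urea will unfold both the bait and the trapping enzymes.

The hours before lysis matter more, because my tag will spend them as a live cellular signal. Whether a signal gets answered depends on where its bearer takes it, so even near twins can fare differently.

HSC70 escorts proteins towards destruction, and I would be giving it a ubiquitin ready for chain building at lysine 48. That is probably why this fusion can come back virtually empty when the HSP70 version works well. I'd have nothing in either fed or starved cells, and would miss any change.

I will keep the vector and affinity tag, but mutate the ubiquitin to K48R and confirm it by sequencing. The nonconjugating ΔGG control gets the same mutation, as does HSP70 if it joins the experiment. I want an active-only ladder on a blot before scaling up to about twelve active and twelve control samples per condition.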